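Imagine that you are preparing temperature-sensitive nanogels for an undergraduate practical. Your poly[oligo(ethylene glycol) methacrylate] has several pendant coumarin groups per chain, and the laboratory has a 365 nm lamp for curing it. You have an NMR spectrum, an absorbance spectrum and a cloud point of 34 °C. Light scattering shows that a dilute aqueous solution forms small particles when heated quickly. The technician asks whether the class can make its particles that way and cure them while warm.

Yes, it can. Before approving such a plan, ask whether everything needed for crosslinking will be inside the collapsed particle.

Sometimes that is doubtful. When pendant acrylates must react with a small dithiol under amine catalysis, heating in water can give aggregates that never become effectively crosslinked, probably because the reagents stay largely outside. There you would dissolve all three components in tetrahydrofuran and drip them into hot water.

Now look at our polymer. Coumarins join to one another under light, and they are already attached to the chains. Wherever the polymer goes, both reaction partners go with it. An organic solvent would have nothing extra to deliver, so we proceed in the ordinary way.

First, dissolve the polymer in cold deionized water, starting at about 0.5 mg/mL. Leave out salt, which encourages larger aggregates, and protect the solution from stray light.

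Second, heat it quickly to well above the cloud point, say 60 °C, and record the particle size and scattering intensity.

Third, irradiate the stirred dispersion behind an ultraviolet shield, keeping it hot throughout. The time needed depends on your lamp and vessel, so withdraw aliquots, cool them and follow the decline of the coumarin absorbance near 320 nm until it levels off.

Fourth, cool the product to 15 °C and measure size and intensity again. You need this step with any chemistry, because a warm particle may be held together by collapse alone. A cured particle swells, whereas an uncured one dissolves and its scattering nearly disappears. If that happens, check the lamp output and coumarin content and extend the exposure.

Finally, reheat and confirm that the particles shrink. Run through this once beforehand to settle the exposure time, and the class can work entirely in water.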